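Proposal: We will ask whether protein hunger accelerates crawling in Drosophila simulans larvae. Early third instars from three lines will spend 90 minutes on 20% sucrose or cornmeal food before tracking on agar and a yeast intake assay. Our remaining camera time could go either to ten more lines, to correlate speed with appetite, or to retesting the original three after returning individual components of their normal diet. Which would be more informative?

Review: The treatment is named for what it lacks, yet it also contains something at high concentration. When one manipulation disturbs two things, each can drive a different behavior, and those behaviors may correlate however many lines are sampled.

Here the sugar, at 0.58 M, probably dehydrates the animals while they go without protein. In D. melanogaster this exposure roughly doubles drinking, and a quarter of an hour on water alone restores ordinary crawling. For D. simulans that is only a suspicion, but if it holds, the survey could present variation in thirst as variation in protein hunger.

Take the second option, and make water the first component returned. Greater yeast intake cannot establish why larvae move faster, so test the recovery of each measure separately. For every line, compare fed larvae, larvae kept on sucrose, and larvae moved from sucrose to plain water for 15 minutes. Record drinking as well, and standardize a quick rinse, since soaking could erase the effect. If water balance is responsible, speed should fall toward the fed value while the larvae still lack protein.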